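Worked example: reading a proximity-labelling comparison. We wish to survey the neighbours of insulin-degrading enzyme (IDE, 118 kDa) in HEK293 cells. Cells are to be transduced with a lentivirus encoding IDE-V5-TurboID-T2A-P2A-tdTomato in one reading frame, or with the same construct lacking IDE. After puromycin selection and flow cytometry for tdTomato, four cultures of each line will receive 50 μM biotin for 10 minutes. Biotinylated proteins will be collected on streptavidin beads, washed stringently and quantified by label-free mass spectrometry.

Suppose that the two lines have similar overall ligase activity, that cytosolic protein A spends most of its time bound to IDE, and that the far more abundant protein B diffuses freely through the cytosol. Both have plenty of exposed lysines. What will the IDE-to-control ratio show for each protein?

Let's start with what sets labelling: how much time a protein spends within roughly 10 nm of an active ligase. Tethering TurboID to IDE holds it beside A, whereas free TurboID meets A only by chance. B meets either ligase by chance, so with similar overall activity we expect similar labelling. B's abundance raises both sides of its ratio and cancels.

We might worry that incomplete 2A skipping leaves tdTomato, about 54 kDa, attached to the ligase and changes its reach. To erase A's enrichment, that would have to affect most molecules and obstruct labelling badly. With two 2A sequences in tandem, skipping at either releases tdTomato, so we expect only a small uncleaved minority, present in both lines. A V5 blot would show it as a larger band.

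We should also ask whether the heavier IDE fusion diffuses slowly enough to label less B. Diffusion slows only modestly with mass, and the ligase makes reactive biotin far more slowly than it encounters cytosolic proteins. Some reactive biotin will be spent on IDE and its partners, which could nudge B down, but hardly enough to confuse it with A.

So we expect A to have an IDE-to-control ratio well above one, with the exact value depending on geometry and on how much A binds the fusion rather than endogenous IDE. B should sit near one, even if its raw intensity exceeds A's in both samples. The comparison should correctly identify A as the neighbour and B as background.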